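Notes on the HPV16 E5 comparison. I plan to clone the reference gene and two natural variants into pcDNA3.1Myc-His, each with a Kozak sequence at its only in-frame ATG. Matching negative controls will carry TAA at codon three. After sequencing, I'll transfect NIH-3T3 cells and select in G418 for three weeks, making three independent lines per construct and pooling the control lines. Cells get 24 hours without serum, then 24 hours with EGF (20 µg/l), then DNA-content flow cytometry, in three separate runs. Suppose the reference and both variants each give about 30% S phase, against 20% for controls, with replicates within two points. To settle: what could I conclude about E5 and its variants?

My first question is whether the controls really lack E5. Ribosomes can read through a stop, but TAA is the tightest, typically leaking roughly 0.1% or less, and perhaps 1% in a permissive context. If an intact construct maintained 10,000 molecules per cell, its control would have roughly 10 to 100. With no other in-frame ATG, there is also no obvious way to restart and make a shortened E5. To hide a substantial effect, that trace would have to rival a hundredfold to thousandfold larger dose. Any such activity would also shrink the gap I see, so I can dismiss readthrough as a threat to the conclusion.

Next I wonder about saturation. EGF at 20 µg/l is about 3 nM, around or above its receptor's dissociation constant, and the CMV promoter may supply more E5 than the response needs. A variant with half the potency could therefore look like the reference. Nothing has erased the difference from controls, though, so this only limits how finely I can compare variants.

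Finally, I consider timing. Starved 3T3 cells enter S phase roughly 12 to 16 hours after stimulation and stay for about 8 hours, so a 24-hour sample should catch responders. Slower replication could also raise the fraction, but S phase would need to last roughly 50% longer to explain the whole rise. Greater entry is likelier, given that E5 enhances EGF receptor signalling.

I would conclude that E5 raises the S-phase fraction under these conditions by about ten points, or 1.5-fold, well beyond the two-point scatter across independent lines. The stop controls attribute this to the protein rather than the vector, transcript or selection. Both variants retain the activity, with no detectable difference from the reference. I would need an arm without EGF to call the effect EGF-dependent, and expression and dose comparisons to claim equal potency.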